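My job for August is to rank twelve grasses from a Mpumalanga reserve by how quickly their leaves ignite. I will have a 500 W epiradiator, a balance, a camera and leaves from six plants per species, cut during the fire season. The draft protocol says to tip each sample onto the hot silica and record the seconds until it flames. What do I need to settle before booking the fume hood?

A ranking needs a wait that I can time, and the draft won't give me one. Grass touching the disc of this heater flames at once, so I would end up with a twelve-way tie. The heating is probably too fierce there, though the contact itself could be the trigger. I can't count on a lower power setting to rescue it.

What does work is lifting the sample. I'll clamp 2-mm wire mesh 1 cm over the silica, confirm 370–400 °C at the mesh while it is empty, and set the vertical airflow to 0.1 m/s. Each portion will be 0.2 g in 2-cm lengths, since less might not light. At 25 frames per second, my delay is the number of frames between placement and flame divided by 25. I expect around one to four seconds, with enough spread to separate species.

Wet leaves will be slower, so I'll pair fresh material, sealed for at most 48 hours, with leaves from the same plant dried for 48 hours at 70 °C. I'm rewriting the protocol around the raised mesh today.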